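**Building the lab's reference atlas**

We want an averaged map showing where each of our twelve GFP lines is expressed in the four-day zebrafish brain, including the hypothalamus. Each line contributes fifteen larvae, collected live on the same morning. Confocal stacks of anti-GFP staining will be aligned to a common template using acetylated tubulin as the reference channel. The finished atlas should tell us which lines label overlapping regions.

1. Fix anesthetized larvae overnight at 4°C in 2% trichloroacetic acid in PBST (phosphate-buffered saline, 1% Triton X-100). Paraformaldehyde would commit you to roughly fifteen hours of dissection.
2. Wash, then rock in 1 mg/mL collagenase for 10–20 minutes to loosen connective tissue.
3. Rinse when bodies start separating, because overdigestion can fragment brains.
4. Swirl gently in PBST to free brains from the obscuring eyes and jaws.
5. Immunostain both markers, since native fluorescence is unreliable afterward.
6. Confirm that tracts are continuous before aligning stacks, because preservation has not been quantified.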